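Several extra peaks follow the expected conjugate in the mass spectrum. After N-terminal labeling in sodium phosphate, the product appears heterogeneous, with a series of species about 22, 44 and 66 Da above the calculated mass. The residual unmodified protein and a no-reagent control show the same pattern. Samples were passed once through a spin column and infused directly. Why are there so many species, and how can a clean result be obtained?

These are sodium adducts. Each sodium that replaces a proton adds 22 Da, producing the ladder at 22, 44 and 66 Da. Its presence in the no-reagent control shows that the labeling chemistry is not responsible. One spin column pass simply leaves too much sodium phosphate for direct electrospray.

The most reliable fix is LC-MS with a C4 column or protein trap. Wash for a few minutes at about 5% acetonitrile with 0.1% formic acid, diverting the salt to waste, then elute with a gradient. For direct infusion, use a C4 tip, wash thoroughly, and elute in 50 to 70% acetonitrile with 0.1% formic acid.

If the protein must stay folded, use two successive spin columns equilibrated in 100 to 200 mM ammonium acetate, or four or five rounds in a centrifugal concentrator. Use MS-grade solvents and plastic tubes, since glass contributes sodium. Should the ladder persist, flush the infusion line, clean the source and modestly increase the declustering voltage.

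The series should collapse into essentially one peak per species, with no need to repeat the labeling. Meanwhile, conversion can be estimated from the existing spectra by summing each species with its adducts.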